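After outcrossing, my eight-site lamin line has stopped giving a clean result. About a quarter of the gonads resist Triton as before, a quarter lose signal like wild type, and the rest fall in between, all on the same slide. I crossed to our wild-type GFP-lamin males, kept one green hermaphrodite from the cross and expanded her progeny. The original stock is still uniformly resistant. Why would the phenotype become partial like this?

Your line is almost certainly segregating. The hermaphrodite you kept carried one eight-site copy and one wild-type GFP-lamin copy, and both are green. Assuming they occupy the same locus, selfing gives just what you see:

- A quarter are homozygous mutant and resist Triton.
- Half are heterozygous, with a mixture of lamins and intermediate retention.
- A quarter are homozygous wild type and lose signal.

To recover the line, single 16 to 20 L4s, let them lay, then genotype each mother by sequencing or a diagnostic digest. Expect four or five mutant homozygotes. If untagged lamin is also present, anchor one primer in GFP. Sequence across all eight sites, check that the progeny are uniformly resistant beside the original stock, and freeze two independent lines. Include slow growers when picking, in case the mutant is less fit.

If genotyping is awkward, test about ten gonads per family and keep the uniformly resistant families for later sequencing. Should resistance fail to follow genotype, check whether the two constructs sit at different loci, in which case you must also select against the wild-type insertion.

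For future outcrosses, single and genotype the F2 before expanding. Keep your current images too, because if the intermediates prove to be heterozygotes, you have evidence that the effect depends on dose.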